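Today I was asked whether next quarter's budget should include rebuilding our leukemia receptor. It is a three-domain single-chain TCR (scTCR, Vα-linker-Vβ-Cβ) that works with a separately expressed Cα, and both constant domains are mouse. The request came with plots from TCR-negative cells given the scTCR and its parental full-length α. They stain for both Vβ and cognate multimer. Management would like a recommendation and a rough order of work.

I cannot justify a rebuild from these plots. An α with nowhere else to go nearly always rescues this format, and the multimer signal could simply mean that the scTCR borrowed its Cα. The spending should depend on what remains when the chains have a choice.

My first job is therefore to add a nonparental full-length β from a different Vβ family, testing parental and several unrelated human α chains. I will compare the scTCR's Vβ signal with its levels alone and with Cα. Next I will supply α, β and Cα together and see whether multimer binding stays strong.

To isolate true Vα replacement, I need a CDR3α point mutant that expresses with Cα but cannot bind. Any binding that parental α restores then reveals replacement. I will test this under competition and in primary T cells, where mutant plus Cα gives background.

If replacement exceeds replicate noise, I will budget first for a disulfide joining Vα to the linker's C-terminal end. Support for that fix is limited, so I would recheck replacement and avidity before deciding on a full rebuild.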